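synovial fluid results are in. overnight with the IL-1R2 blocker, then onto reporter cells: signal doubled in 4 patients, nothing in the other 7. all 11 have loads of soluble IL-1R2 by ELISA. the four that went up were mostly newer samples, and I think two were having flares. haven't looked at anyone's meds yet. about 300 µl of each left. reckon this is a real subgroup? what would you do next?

It could be real, but I wouldn't call it a subgroup yet, because flare and storage time are tangled together in just four responders. My bet is that those four contain more IL-1. Blocking the decoy only helps if it is holding ligand, so abundant IL-1R2 alone doesn't predict a response.

The other seven may have had little IL-1, lost activity in storage, or contain enough IL-1Ra to mask whatever you released.

Before thawing anything, pull the collection dates, freeze-thaw counts, diagnoses, flare status and meds, especially anakinra, canakinumab and recent steroids. Check the raw signals too, since doubling near background is weak evidence and a saturated reporter can't go up.

Then thaw once, aliquot, and run all 11 together. At 10% fluid in 100 µl wells, this plan takes about 200 µl each, though you should keep your original dilution if it fits:

- Use 80 µl for duplicate blocker and control wells, each with and without about 1 µg/ml anakinra. A repeatable rise that anakinra abolishes is IL-1 dependent.
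- Use 40 µl for blocker and control with a half-maximal IL-1β spike, added two hours before the blocker so it can bind first. If the negatives now respond to the blocker, they were probably short of active IL-1. If the spike stays silent, suspect IL-1Ra, drug, toxicity or failed release. Run the spike in medium too, and check viability.
- Use about 80 µl for a small-volume multiplex of IL-1β, IL-1α and IL-1Ra, bearing in mind that receptor-bound IL-1 may read low.

Freeze the remainder. If viscosity makes pipetting unreliable, treat every sample with hyaluronidase and include an enzyme-only control.

If the negatives remain unexplained, preload recombinant IL-1R2 with IL-1α and IL-1β separately, then add blocker or control and compare reporter activity. A blocker may free one ligand and leave another bound, so a flat response alone doesn't show that the decoy was empty.

If the same four respond, anakinra removes the effect, and they have more IL-1 relative to IL-1Ra, you have a credible difference between samples. To show that it reflects the patients, collect fresh flare and non-flare fluids with identical processing. If the four don't repeat, put it down to assay variation and save the rest.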